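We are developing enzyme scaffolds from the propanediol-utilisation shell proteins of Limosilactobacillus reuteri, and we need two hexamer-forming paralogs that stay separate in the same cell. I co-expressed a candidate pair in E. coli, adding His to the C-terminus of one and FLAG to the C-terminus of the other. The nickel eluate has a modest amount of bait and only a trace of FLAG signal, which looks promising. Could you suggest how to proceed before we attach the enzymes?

Establish first that the proteins stay apart however they are tagged, because one arrangement can make a mixing pair look independent. Synechocystis CcmK3 and CcmK4 associate, yet same-end tags give weak signals and C-terminally tagged CcmK4 seems to be degraded. They are best detected with His at the N-terminus of CcmK4 and FLAG at the C-terminus of CcmK3. Whether your proteins behave similarly is unknown.

1. Express each alone, tagged at each end in turn, and note extra bands or insolubility. Retain insoluble versions, which a partner might rescue.
2. Co-express the four combinations of tag positions side by side. Start with separate T7 promoters and terminators, 37°C, and 0.2 mM IPTG for three to four hours.
3. Include His-tagged and FLAG-tagged copies of the bait together as your benchmark for mixing.
4. Check bait recovery before reading each blot, since an aggregating partner can remove bait.

Judge the pair by the arrangement with plentiful intact bait and the strongest FLAG band. Separation is credible if even that signal is negligible against a strong control, with soluble partner present in the lysate.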